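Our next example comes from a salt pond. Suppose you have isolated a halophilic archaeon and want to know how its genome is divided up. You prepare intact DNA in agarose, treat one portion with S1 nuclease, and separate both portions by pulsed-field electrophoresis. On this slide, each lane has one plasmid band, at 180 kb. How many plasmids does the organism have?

Most people count bands and answer one, but that gives only a minimum. A circle of similar size can stay in the untreated well, then land on the visible band after S1 opens it. To find out, blot both lanes, wells and all, using a unique probe for each candidate replicon from sequencing. The hidden circle's signal moves from well to band, while its companion's marks both bands. Even that companion could be circular, so cut it once, far from any proposed ends. A circle gives one full-length fragment, and a linear plasmid gives two shorter ones.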